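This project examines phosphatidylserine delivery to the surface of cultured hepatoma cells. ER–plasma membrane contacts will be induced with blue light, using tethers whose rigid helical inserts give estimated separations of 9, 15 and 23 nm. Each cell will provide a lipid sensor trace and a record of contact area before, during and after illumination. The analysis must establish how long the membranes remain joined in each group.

Recovery will be estimated separately for each insert, because length alters persistence along with separation. We predict that longer inserts will give faster formation, larger contacts, slower dissolution and higher plateaus, opposite to the ranking suggested by effective concentration. At matched expression and illumination, contact area will be fitted to A(t) = P + (A_peak − P)exp(−k_off·t), with P free. We will report ln2/k_off and the residual fraction, (P − A₀)/(A_peak − A₀), where A₀ is baseline. Lipid differences will not be attributed to separation alone, and residual contacts will be described only for the period recorded.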